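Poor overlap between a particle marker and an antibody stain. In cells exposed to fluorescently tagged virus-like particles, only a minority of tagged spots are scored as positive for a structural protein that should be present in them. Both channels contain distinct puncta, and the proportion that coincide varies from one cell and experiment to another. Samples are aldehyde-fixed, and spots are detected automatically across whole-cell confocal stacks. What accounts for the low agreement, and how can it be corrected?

Most likely, many tagged spots are not intact particles. First stain the preparation on bare glass: good overlap there points to events in cells, while poor overlap implicates the preparation, staining or imaging.

1. Endosomal degradation can destroy epitopes while the tag persists. Compare a 4°C binding sample, costain for LAMP1 and score earlier.
2. Detection may include autofluorescence or miss dim staining. Set thresholds on mock cells, then measure antibody intensity at each tagged spot.
3. Epitopes may be masked. Shorten fixation to 10 minutes, then try cold methanol or a polyclonal antibody.
4. The preparation may contain tagged vesicles. Purify on a gradient and reduce the proportion of tagged plasmid.
5. Channels may be offset, especially axially. Register them with multicolor beads and match spots in 3D.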